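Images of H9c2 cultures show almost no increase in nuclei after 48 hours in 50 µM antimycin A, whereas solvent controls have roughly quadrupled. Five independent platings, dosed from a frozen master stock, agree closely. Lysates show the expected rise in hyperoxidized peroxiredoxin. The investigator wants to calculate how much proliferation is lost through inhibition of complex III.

Measure the growth deficit separately for about three antimycin lots, bought from two or more suppliers, before assigning it to the enzyme. The reason follows from what a treated well receives.

Define doublings as D = log2(final count/initial count). Since antimycin is a fermented mixture, write a simple model:

D(vehicle) − D(lot) = T + L + error.

Here T is the effect of blocking complex III, and L is whatever else that lot contributes. More platings shrink the error but leave T + L intact. Raising the dose past saturation cannot increase T, though it may increase L. Hyperoxidation cannot separate the terms either, since arresting and non-arresting lots can raise it equally. In H9c2 cells at 50 µM, L can account for nearly the whole deficit.

You must therefore vary L while fixing T. Run the lots together in the same serum, titrate each, and confirm sustained inhibition by oxygen consumption. Matching arrest supports a large T, especially if myxothiazol reproduces it. Near-normal growth with any fully inhibiting lot shows that the block is insufficient, which averaging would obscure. The chemical basis of lot differences remains unsettled.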